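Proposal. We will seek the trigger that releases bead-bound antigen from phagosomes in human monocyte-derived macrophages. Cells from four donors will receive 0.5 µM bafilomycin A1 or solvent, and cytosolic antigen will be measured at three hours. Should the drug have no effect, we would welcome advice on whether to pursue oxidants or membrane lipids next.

Review. Both fallbacks assume that a treatment aimed at a process has removed it. Such treatments often leave part of it running, and the outcome then looks unrelated to the target. In mycobacteria, for unresolved reasons, an export-signal mutation can stop a protein's release yet leave its surface-extractable pool intact, making the mutant a misleading negative.

Your negative is the drug-treated phagosome. If it still turns slightly acidic, you could abandon the real trigger. This dose can leave residual acidification in mouse dendritic cells, along with escape that ammonium chloride prevents. The evidence is inconsistent across laboratories, and your macrophages need their own test.

Make that the next experiment. Record pHrodo bead fluorescence from the start of the chase to its end, and calibrate it in known buffers with ionophores. Repeat the escape assay with an added arm containing the minimum ammonium chloride that holds the signal level, remembering that it also disturbs trafficking. Until then, describe a null result only as suggesting that strong acidification is not required.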